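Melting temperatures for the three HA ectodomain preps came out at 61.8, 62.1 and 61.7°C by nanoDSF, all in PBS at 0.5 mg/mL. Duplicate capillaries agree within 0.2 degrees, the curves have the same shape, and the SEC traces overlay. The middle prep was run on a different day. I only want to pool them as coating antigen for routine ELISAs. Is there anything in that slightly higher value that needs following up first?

No, go ahead and pool them. A spread of 0.4°C is ordinary run-to-run variation for nanoDSF, particularly with one prep measured on a different day. Matching curve shapes and overlaid SEC traces are good evidence that the three are equivalent for coating.

Mix them gently, measure the A280 of the pool, and freeze single-use aliquots at −80°C under one lot number. If you don't already have a coating concentration, 1 to 2 µg/mL in PBS overnight at 4°C is a good starting point. If the pool replaces a lot in an ongoing study, run your reference serum on old and new side by side once, so that titres stay comparable.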